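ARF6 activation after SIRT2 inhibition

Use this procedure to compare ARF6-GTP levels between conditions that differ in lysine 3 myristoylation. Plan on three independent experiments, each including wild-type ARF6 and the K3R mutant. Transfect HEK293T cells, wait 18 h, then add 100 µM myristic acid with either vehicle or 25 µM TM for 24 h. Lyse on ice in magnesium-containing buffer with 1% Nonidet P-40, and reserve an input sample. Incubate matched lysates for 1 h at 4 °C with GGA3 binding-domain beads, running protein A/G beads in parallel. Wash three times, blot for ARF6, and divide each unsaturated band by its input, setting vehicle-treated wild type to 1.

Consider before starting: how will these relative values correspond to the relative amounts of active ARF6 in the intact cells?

The values should track the relative fraction of ARF6 that was GTP-bound in the cells, within ordinary blotting error. A value of 2 means roughly twice the active fraction found in vehicle-treated wild type.

GGA3 selectively binds ARF6-GTP through the switch regions, away from lysine 3, so neither myristoylation there nor K3R should appreciably alter capture. Dividing by input corrects for differences in expression, and the protein A/G beads reveal any nonspecific sticking of the more lipidated protein.

Loss of GTP during the hour on beads would distort the comparison only if it were substantial and differed between samples. ARF6 has very little intrinsic GTPase activity, magnesium stabilises the bound nucleotide, cold and dilution slow its regulators, and bound GGA3 shields it from GTPase-activating proteins. Any small proportional loss shared by the matched lysates cancels on normalisation.

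Report the results as fold changes in ARF6 activation, showing all three experiments. A TM response in wild type that is absent in K3R supports an effect through lysine 3.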